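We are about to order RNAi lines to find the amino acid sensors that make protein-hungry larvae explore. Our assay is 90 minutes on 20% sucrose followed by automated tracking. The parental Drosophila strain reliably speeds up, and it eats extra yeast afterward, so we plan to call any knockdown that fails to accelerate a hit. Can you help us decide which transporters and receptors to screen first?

Hold the order, because this screen could select thirst genes. Your treatment leaves larvae drinking about twice the usual amount, and their yeast appetite does not establish why they accelerate.

First move treated parental larvae onto plain water for 15 minutes. Track them against fed siblings and siblings still on sucrose. Speed should fall to roughly baseline without any protein. If it does, screen your sensor candidates by yeast intake instead. Validate that readout with its own rescue, confirming that intake stays normal when the same sucrose comes in complete food.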